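On low-iron agar, a clear zone surrounds a Pseudomonas colony where other bacteria cannot grow. Deleting a gene for its iron-binding pigment, pyoverdine, can erase the zone even when the purified pigment is barely inhibitory. A second activity disappears as well, possibly because it uses the same equipment. A mutant's defect reflects everything that it has lost, whether intended or not.

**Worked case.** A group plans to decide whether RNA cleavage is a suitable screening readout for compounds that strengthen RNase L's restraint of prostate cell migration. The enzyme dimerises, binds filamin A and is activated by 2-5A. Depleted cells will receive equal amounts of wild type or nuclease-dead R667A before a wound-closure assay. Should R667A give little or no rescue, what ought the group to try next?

A large decision would rest on one disabling change. Because functions lean on the same supports, several can collapse together while only the targeted one is blamed. Migration is the counterpart of the clear zone, and cleavage, like the pigment, is the conspicuous candidate. R667A may additionally alter conformation or binding. Taking its failure at face value could commit the whole screen to the wrong activity.

The next step is to silence the enzyme by another mechanism. Y312A changes one activator contact, outside the nuclease domain, and restrains migration normally despite being inactive in a cleavage assay. The group should express it beside R667A and wild type at matched levels, measuring both migration and ribosomal RNA cleavage after 2-5A transfection. Bulk assays can miss weak cutting, so they should also try residues 1–335 in knockout cells, although this fragment's effect on migration is unknown. If either variant rescues without cleavage, they should screen on migration itself.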